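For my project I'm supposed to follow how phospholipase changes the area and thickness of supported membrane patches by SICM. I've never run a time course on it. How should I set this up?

I'd image a few isolated patches repeatedly in hopping mode, record a stable baseline, then add dilute enzyme without moving the sample. Thickness needs a separate check, because surface charge shifts SICM heights. I'm assuming phospholipase A2, so check the cofactors if yours differs.

1. Deposit sonicated or extruded vesicles on fresh mica at about 0.05 mg/mL, rinsing after a few minutes to leave partial coverage. DPPC gives stable patches (deposit above 41 °C), while POPC is a better fluid membrane model. Keep the sample wet.
2. Use 150 mM NaCl, 10 mM HEPES at pH 7.4 and 2 mM CaCl₂ in both bath and pipette. Secreted A2 needs calcium, so avoid phosphate buffer.
3. Start with a 30 to 50 nm pipette opening, +100 mV pipette bias, a 0.5 to 1% setpoint and hops of 100 to 200 nm. Let drift settle for 30 minutes.
4. Choose a field of 3 to 5 µm containing whole patches and bare mica. Aim for a frame every 2 to 5 minutes, reducing the pixel count if needed.
5. Record three to five baseline frames, expecting heights around 4 to 6 nm (negative bias can read much higher on mica), then add buffer alone to check for disturbance.
6. Retract about 20 µm, gently mix in enzyme at the bath temperature to roughly 10 nM, note the time and resume for an hour. Use this pilot to adjust the dose tenfold either way until the change spans at least ten frames. An initial lag is common.
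7. Level each frame on the mica. Measure area at half the patch height, normalised to baseline, and apparent thickness from the patch interior.

Run at least three independent samples, plus a calcium-free control with EGTA. Finish each run by imaging a fresh area to check for scanning damage.

Expect holes and receding edges more than uniform thinning. Charged hydrolysis products can mimic thinning by letting the pipette stop closer, even in this salt. The size is uncertain in hopping mode, so image at +100 and −100 mV before and after digestion, waiting 2 to 5 minutes after switching. A change in the difference between those heights indicates changing charge. Averaging them won't give thickness, since either sign of charge can shorten the pipette's standoff, so confirm any thinning by AFM at about 100 pN.

If the reaction outpaces imaging, use repeated line scans or quench samples with excess EGTA at set times.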